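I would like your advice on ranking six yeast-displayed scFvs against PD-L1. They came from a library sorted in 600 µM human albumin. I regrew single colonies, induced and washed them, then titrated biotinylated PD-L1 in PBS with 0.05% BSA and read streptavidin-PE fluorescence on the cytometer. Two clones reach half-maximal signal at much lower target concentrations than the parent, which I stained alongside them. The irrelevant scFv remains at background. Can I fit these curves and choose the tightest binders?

Yes, go ahead. Near-physiological albumin during target incubation can inflate binders' signals without affecting negatives, which would call for an unrelated PD-L1 binder as a reference. Here, concentrated albumin was used only for sorting. Your regrown clones were all measured in the same dilute BSA, roughly 8 µM.

Subtract background, normalize for display, and fit S = Smax × T/(Kd + T), where T is free PD-L1, giving each clone its own plateau. Confirm equilibrium and target excess as usual, then rank by apparent Kd in this buffer.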